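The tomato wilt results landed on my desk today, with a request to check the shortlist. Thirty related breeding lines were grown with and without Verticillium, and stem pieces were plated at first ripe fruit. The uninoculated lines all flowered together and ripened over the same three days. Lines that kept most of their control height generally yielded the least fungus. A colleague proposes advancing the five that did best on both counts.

Is there anything that would stop me taking this at face value? The thing I watch for in these comparisons is a spread in development time. When early and late genotypes are mixed, earliness can be tied to both height retention and fungal invasion. The traits then correlate by roughly the product of their separate correlations with maturity, and a shortlist can turn out to be mostly a list of early or late plants.

The uninoculated plants are the right place to look, since infection can change timing. Ours flowered together and ripened within three days, which is trivial over the life of a tomato crop. That explanation does not apply, and a partial correlation would add nothing useful.

So the straightforward reading stands: in this material, less stunting goes with less fungus. I will check that each height was divided by the right control mean and that no line owes its place to one odd pot. Then I will approve the five and ask for the usual repeat next season.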